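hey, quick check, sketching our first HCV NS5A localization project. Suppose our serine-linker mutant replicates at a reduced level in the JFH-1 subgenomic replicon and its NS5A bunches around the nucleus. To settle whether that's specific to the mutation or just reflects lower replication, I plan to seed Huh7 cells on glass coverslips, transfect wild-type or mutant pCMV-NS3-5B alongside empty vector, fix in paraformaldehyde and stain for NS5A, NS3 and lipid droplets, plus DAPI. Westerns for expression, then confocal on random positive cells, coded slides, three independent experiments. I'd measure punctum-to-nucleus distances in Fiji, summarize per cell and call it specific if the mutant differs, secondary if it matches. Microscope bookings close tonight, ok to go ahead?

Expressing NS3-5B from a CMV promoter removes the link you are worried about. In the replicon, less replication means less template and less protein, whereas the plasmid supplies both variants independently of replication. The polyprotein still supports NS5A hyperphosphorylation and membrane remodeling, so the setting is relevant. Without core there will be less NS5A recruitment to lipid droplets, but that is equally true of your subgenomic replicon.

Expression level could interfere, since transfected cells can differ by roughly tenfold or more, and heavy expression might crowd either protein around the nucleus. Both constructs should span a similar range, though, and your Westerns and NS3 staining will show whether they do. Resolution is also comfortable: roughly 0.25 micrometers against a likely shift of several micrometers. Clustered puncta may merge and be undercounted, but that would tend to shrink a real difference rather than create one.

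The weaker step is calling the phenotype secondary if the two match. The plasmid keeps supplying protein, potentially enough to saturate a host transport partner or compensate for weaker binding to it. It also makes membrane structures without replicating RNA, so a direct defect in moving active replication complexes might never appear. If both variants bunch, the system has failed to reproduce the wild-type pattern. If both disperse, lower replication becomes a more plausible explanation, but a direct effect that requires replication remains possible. Would a difference settle it, then? It would show that the mutation can move NS5A without replication, but a system artificial enough to hide a defect could also produce clustering for reasons that don't apply in the replicon. Neither outcome tells you what low replication alone does to NS5A. Plasmid localization results are also mixed between labs, so either needs checking in replicating cells.

The direct test is to lower replication by another route. If unrelated, equally impaired mutants stay dispersed while yours bunches, reduced replication alone can't explain it. If they bunch too, specificity is unproven.

Book the microscope, but make replicons the deciding experiment. Compare wild type, your mutant and two similarly impaired mutants from a separate region, such as NS5A domain II, with a polymerase-dead background control. Image at about 72 to 96 hours after electroporation, confirming that replication and NS5A levels are similarly reduced at that time. Keep your coded slides and per-cell distances, and treat the plasmids as a complement.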